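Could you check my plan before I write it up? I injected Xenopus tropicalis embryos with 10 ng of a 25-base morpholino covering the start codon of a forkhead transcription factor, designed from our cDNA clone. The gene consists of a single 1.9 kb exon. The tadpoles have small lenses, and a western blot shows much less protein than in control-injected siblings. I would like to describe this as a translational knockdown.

A hasty review would wrongly send you looking for mis-splicing of this transcript. That concern arises when a target spans an exon–exon junction, where about 12 paired bases can cause intron retention, or lies within an internal exon, which can be skipped even if it holds the start codon. Those designs need RT-PCR for both outcomes. Your gene has one exon, so there is nothing to retain or skip. Report a translational knockdown, and confirm the small lenses with a non-overlapping morpholino as usual, since effects on other genes remain possible.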